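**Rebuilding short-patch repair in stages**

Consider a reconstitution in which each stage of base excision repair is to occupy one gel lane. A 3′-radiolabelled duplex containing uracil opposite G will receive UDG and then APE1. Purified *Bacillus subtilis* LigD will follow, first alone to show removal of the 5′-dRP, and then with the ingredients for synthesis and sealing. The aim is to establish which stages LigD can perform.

A quick reading of the LigD-only lane would wrongly assign dRP removal to some missing enzyme. LigD has a lyase, and its chemistry requires no metal or nucleotide. On the UDG/APE1 gap, however, no release is detectable unless LigD can also fill the gap. Adding Mn²⁺ by itself leaves the lane negative.

Filling and removal should therefore be demonstrated together. Mix 0.53 nM DNA with 57 nM LigD, 0.64 mM MnCl₂ and 10 µM of either dCTP or CTP, and allow 30 minutes at 30°C. CTP yields more release and favours sealing. Do not try to halt the pathway with free dideoxy-CTP, which is poorly incorporated and permits little release.

Move the tubes to ice, add fresh NaBH₄ to 100 mM to preserve the remaining dRP, and separate by urea-PAGE. Both unsealed strands lacking dRP and sealed strands count as product. The latter migrate with uncut DNA and must be measured against a lane without LigD. About half to two-thirds release is typical. Assign LigD's role from the lane in which filling was possible.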